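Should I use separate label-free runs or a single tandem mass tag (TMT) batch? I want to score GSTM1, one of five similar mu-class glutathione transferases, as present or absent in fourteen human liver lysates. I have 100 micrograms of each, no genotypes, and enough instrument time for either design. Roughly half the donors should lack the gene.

Your choice turns on what a true negative will look like. A missing member of a protein family can still be credited with several unique peptides. In separate runs these are sparse and weak, and their source is uncertain. After pooling with positives, a negative can show about 90% of the detected peptides, probably through co-isolation and reporter interference.

With TMT, your null donors could thus pass for carriers. You would need known negatives in the batch for comparing intensities, and you have none identified.

Run them separately, but don't rely on two unique peptides. For each donor, calculate coverage of the residues that GSTM1-exclusive peptides reach in any sample, and plot it against those peptides' mean count. Call strong, nearly complete signal present and faint, patchy signal probably absent. Leave intermediates open, and verify representative calls with a specific antibody.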